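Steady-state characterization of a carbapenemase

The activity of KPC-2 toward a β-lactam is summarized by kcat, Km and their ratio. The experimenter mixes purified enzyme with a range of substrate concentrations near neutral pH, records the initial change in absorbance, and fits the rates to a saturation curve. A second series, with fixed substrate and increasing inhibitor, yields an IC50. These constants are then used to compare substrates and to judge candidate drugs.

Make these measurements in 10 mM HEPES at pH 7.0, supplemented with 150 mM NaCl and 0.1 mg/mL BSA. The traditional medium, 50 mM phosphate, is itself a competitive inhibitor of KPC-2, probably because the anion occupies the pocket that receives the substrate's carboxylate. Its Ki is roughly 7 mM, and it multiplies Km by 1 + [phosphate]/Ki. Consequently, Km and IC50 come out severalfold high and catalytic efficiency severalfold low, although kcat and the hyperbolic shape are preserved.

No buffer should be presumed inert, and even HEPES raises Km as it approaches 100 mM. To examine one, collect replicated saturation curves at several concentrations between 10 and 100 mM. Hold pH constant and balance ionic strength with NaCl, so that salt effects are not mistaken for binding. An increasing Km at constant kcat signifies competition, and the working concentration should then lie well below the buffer's Ki.

The effect is best established for cephalothin, and its size should be checked for other substrates. Phosphate remains acceptable for replicating older work, provided the constants are labeled apparent.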